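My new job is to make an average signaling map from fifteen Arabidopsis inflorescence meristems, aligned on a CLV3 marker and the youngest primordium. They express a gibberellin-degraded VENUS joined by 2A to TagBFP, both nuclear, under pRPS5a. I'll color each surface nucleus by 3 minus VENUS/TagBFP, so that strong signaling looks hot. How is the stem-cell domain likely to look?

Every color will rest on a companion measurement that I'm treating as a fixed yardstick. When such a yardstick reads differently from place to place, the difference gets credited to the thing being studied. I remember the mouse ear irradiated on one side: the shaded side looks like a perfect control, yet its deep pigment falls, exaggerating the gain opposite.

Here I'm trusting TagBFP to tell me how bright VENUS would be without degradation. At the center, that trust is known to fail. With this promoter and pair, the ratio is lower there even when VENUS has no degron. The reason is unknown, so I can't blame either color. The stem cells will probably look hot, and hotter than they deserve, although some of the signal may be real.

Before interpreting them, I need a matched nondegradable line, imaged and aligned identically. I'll scale each control meristem to its peripheral median and average by position, in bins fine enough to resolve the CLV3 domain. Then I'll divide the sensor ratios by that baseline before subtracting from 3. This correction is unvalidated and assumes the same proportional bias in both lines, so I'll show the control map alongside.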